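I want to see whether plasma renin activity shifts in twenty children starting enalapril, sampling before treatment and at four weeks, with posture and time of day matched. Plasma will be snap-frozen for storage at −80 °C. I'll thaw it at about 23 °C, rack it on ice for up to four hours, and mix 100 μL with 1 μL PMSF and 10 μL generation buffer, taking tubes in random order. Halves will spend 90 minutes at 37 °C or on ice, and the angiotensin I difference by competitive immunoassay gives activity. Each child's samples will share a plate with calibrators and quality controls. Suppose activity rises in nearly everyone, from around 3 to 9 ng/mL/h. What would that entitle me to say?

You could say that plasma renin activity rose about threefold over the first four weeks of enalapril, and that the rise was consistent across these children. Report the geometric mean of the paired ratios with its confidence interval, and the number of children who rose.

This is the expected response to ACE inhibition. Less angiotensin II means less negative feedback on the juxtaglomerular cells, which release more renin. Enalapril also raises circulating angiotensin I, but subtracting the iced half removes what was already present. Matching posture and time of day controls two major physiological influences, and sharing a plate removes between-plate variation from each pair.

The wait on ice deserves a thought, because cold can activate prorenin and inflate renin activity. However, substantial cryoactivation generally takes prolonged chilling, roughly overnight to days. Snap-freezing, storage at −80 °C and thawing at room temperature keep the other cold-liquid exposure short, and up to four hours on ice should add little. Random tube order also spreads that wait across both visits, so it could not plausibly produce a threefold rise in nearly every child.

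With no untreated group, attribution to enalapril rests on the timing and its established pharmacology, which make a strong case provided diuretics and salt intake were stable. The result is good evidence of the expected hormonal response to the drug, while clinical benefit would be judged from the children's own outcomes.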